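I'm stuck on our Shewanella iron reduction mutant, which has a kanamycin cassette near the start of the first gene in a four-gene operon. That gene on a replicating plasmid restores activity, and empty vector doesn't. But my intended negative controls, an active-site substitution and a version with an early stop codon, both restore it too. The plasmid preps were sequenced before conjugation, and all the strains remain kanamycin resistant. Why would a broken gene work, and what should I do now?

The likeliest explanation is recombination between the plasmid and chromosome. Your cassette and point mutations damage different positions, so a crossover between them can rebuild a good gene. A single crossover keeps the cassette, so kanamycin resistance doesn't exclude this, and sequencing before conjugation couldn't detect it. Integration can also put the downstream genes behind the plasmid's promoter, relieving polarity, so even your wild-type rescue is provisional. Growth on Fe(III) would strongly enrich these recombinants.

There are two other possibilities worth considering:

- The strains may be mixed up or contaminated, with a little wild type or the properly complemented strain supplying the activity. Purifying and genotyping single colonies will settle this.
- The insert may supply something that both mutations spare, such as a small RNA, an overlapping reading frame, or a protein restarted after the stop that doesn't need that active site. If so, rescue should be immediate and uniform in fresh clones with an unchanged locus, and you can map it with insert truncations.

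First, streak cells from an active iron culture and from the original stocks. PCR across the insertion site with chromosomal primers lying outside the cloned fragment, and test for integration by pairing vector primers with those chromosomal primers. A wild-type-sized band indicates repair or contamination, while a vector junction indicates integration. Sequence the products and the recovered plasmids too, though free plasmid doesn't exclude an integrated copy.

Meanwhile, assay three or four fresh transconjugants per construct, grown aerobically, as washed suspensions at matched density. Follow Fe(II) with ferrozine over a few hours, including wild type and empty vector. This leaves little time for rare recombinants to take over, but even fresh clones may all have recombined, so check their locus and measure a downstream gene by RT-qPCR in the same cultures. If only the intact gene works and downstream expression stays at the empty-vector level, that gene suffices. If downstream expression drops in the mutant and returns with rescue, you have implicated the operon without identifying the gene.

The lasting fix is an in-frame deletion of the first gene, complemented with constructs sharing essentially no sequence with the remaining locus. That should remove both polarity and the route to repair, but confirm that downstream expression is normal. If the deletion reduces iron normally, your original phenotype was probably polar, so test the three downstream genes in the cassette mutant.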